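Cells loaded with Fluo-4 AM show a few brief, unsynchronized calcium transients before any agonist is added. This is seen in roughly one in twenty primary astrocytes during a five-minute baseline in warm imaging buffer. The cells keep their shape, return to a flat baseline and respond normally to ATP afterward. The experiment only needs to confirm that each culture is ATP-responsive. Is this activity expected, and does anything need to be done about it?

Yes, this is expected, and nothing needs fixing. Primary astrocytes commonly produce spontaneous calcium transients, largely through IP3-dependent release from internal stores, and they do so more readily when warm. One cell in twenty over five minutes is a modest level. Brief, unsynchronized events in cells that keep their shape, return to baseline and then respond to ATP are consistent with a healthy culture.

Keep your loading and imaging conditions as they are. A few simple habits will keep the scoring clean:

- Take F0 from a quiet stretch in the 30 to 60 seconds before ATP, or use the median of that period so that a stray transient has little effect.
- Count a cell as responsive if it crosses a fixed threshold soon after addition. A dF/F above 0.2 to 0.5 within 30 seconds is a reasonable starting point, provided it is well clear of your noise.
- Leave the spontaneously active cells in the analysis, skipping only any that are in the middle of a transient when ATP arrives.
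- If you don't already, add buffer alone once in the same way, since astrocytes can respond to the mechanical disturbance of pipetting.

ATP at the usual 10 to 100 µM should recruit most of the field within seconds, so a handful of chance events cannot make an unresponsive culture pass. Recording the percentage of responding cells for each culture is enough for your purpose, and you could shorten the baseline to a minute to save time and light exposure.

I would only revisit this if activity began to build steadily during illumination, or if baselines crept up and stayed high, in which case you should reduce the excitation first and the dye loading second. With what you are seeing now, a line in the methods noting spontaneous transients in about 5% of cells covers it, and you can score these cultures as ATP-responsive.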